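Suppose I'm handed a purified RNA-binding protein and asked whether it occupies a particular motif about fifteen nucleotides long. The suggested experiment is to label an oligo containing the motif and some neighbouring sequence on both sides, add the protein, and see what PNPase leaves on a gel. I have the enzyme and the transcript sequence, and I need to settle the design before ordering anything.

An RNA can be bound by a protein and still be degraded by PNPase. This can happen to a short site with a 3′ tail even where the bare site is at least partly protected. An empty lane from the suggested oligo would therefore leave my question open.

I'll end my first RNA 0–1 nt after the motif. Results aren't uniform across labs, so I'll pair it with an otherwise identical RNA carrying an 8-nt tail and see what my protein does.

My measure will be full-length survival on a 20% denaturing gel, relative to protein without PNPase, which allows for contaminating nucleases. I also need digestion of a nonbinding RNA, and of my RNA when equal-mass BSA replaces the protein. Otherwise the conditions need changing.

Loss of both versions will send me to a gel shift to confirm binding, and then to a longer site or milder digestion. I'll keep the tail if that RNA survives or yields a protein-dependent fragment, and drop it if only the trimmed RNA holds up.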